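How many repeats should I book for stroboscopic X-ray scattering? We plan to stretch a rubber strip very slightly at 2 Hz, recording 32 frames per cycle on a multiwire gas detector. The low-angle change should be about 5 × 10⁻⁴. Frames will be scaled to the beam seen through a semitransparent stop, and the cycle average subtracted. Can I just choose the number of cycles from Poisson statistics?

Best answer: That calculation assumes that every error is independent from one cycle to the next. You are folding data on a fixed clock, so any instrumental variation that follows that clock accumulates just as the signal does. Subtracting the average takes out only the static part.

In neutron work, multiwire detectors can show such a variation, about 7 × 10⁻⁴ per pixel, with the phase shifting between rows. The readout is probably responsible. In a bright spot it looks like changing transmission, and it spreads along the wires to low angles. For your X-ray detector this is only a suspicion, but a similar effect would rival your signal. More repeats would then put tighter error bars on a false amplitude and phase lag.

Budget for a blank with comparable statistics. Mount a matching strip so that it stays unstretched while the actuator runs, and keep the trigger, frames, geometry and beamstop identical. Don't scale frames to the transmitted spot. A steady detector should give a blank that is flat in time. Otherwise, subtract each run's cycle average, on a common scale, and then subtract the blank's variation from the sample's. Choose your cycle count from the error on that difference, and drop the subtraction only if the blank's modulation proves negligible.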